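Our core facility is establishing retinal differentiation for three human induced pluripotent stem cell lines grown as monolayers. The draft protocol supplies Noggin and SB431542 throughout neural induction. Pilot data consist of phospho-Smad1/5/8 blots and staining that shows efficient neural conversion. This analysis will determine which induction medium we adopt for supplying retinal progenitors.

**Primary comparison.** Each line will receive vehicle, Noggin, SB431542 or both, with an additional Noggin arm receiving SB431542 for only four days. We will choose the medium by eye-field expression, including RAX, and subsequent retina formation across independent differentiations.

**Rationale.** Neural conversion does not establish retinal identity. Blocking BMP and Activin/Nodal together promotes retina in Xenopus caps, yet sustained treatment can repress eye-field genes in adherent human embryonic stem cells and favor other forebrain markers. Even brief early SB431542 exposure may hurt. That evidence is narrow, covering transcripts under particular culture conditions, and outcomes elsewhere are mixed, so every line will be assessed separately.

**Dose assessment.** Omitting SB431542 may not preserve Smad2 activity. In frog caps, truncated type II BMP receptor can reduce it during incomplete BMP blockade, and Noggin also lowers both signals. We will therefore blot a Noggin dilution series for phospho-Smad1/5/8, phospho-Smad2 and their totals, expressing each phospho-Smad/loading ratio as a fraction of the vehicle ratio. The BMP-only arm will use the most inhibitory dose that keeps phospho-Smad2 within vehicle variability. If no such window appears, we will record that arm as inhibiting both pathways.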